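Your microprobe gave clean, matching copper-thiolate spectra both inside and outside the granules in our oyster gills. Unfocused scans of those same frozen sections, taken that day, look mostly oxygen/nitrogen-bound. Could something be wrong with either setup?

Both setups may be right. A microbeam gives clean spectra only where there is enough copper, so our points outside the granules may still have been enriched. The unfocused beam also sees dilute tissue, which could hold most of the copper in oxygen/nitrogen-bound form. I would provisionally trust the unfocused result for the whole tissue. To check, we should place our points on the map's intensity histogram and total the background-subtracted signal in fainter pixels.

The other serious possibility is that our focused beam reduced the copper. Its much higher dose can turn oxygen/nitrogen-bound Cu(II) into Cu(I) that fits as thiolate, even in frozen tissue. Conversion can finish before the first scan does, so clean repeats do not clear it.

The quickest test is to sit on a fresh spot at the Cu(I) feature near 8983 eV, with the beam attenuated 10 to 100 times, and record from the moment the shutter opens. A rising signal indicates reduction. We would then use lower flux, fast scans summed over fresh spots and the coldest available stage, defocusing if necessary.

If the lowest-dose spectra still show thiolate, we should look for the dilute pool by summing faint pixels in low-dose maps at a few edge energies.

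Less likely, the wider beam picked up copper from the mount, so we should run a blank in both setups, plus copper foil to check calibration.

Meanwhile, check the scan order and compare first and last scans for loss of the weak Cu(II) pre-edge near 8979 eV. Please keep any unexposed sections frozen for the retest.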